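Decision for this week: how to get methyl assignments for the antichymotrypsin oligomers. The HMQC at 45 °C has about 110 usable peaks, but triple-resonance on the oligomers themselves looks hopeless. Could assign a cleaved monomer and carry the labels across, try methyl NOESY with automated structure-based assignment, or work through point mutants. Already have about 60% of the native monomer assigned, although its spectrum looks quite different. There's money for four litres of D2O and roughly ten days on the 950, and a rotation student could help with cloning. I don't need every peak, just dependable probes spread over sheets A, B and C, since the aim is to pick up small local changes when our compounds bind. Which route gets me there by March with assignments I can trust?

Assign the cleaved monomer and transfer the labels, using methyl NOESY to extend them and a few mutants to check them. Cleaved protein should share the oligomers' inserted sheet A, which probably explains why native looks so different. Test that first by overlaying a cleaved HMQC in the same buffer at 45 °C. A protonated, methyl-labelled sample will do and costs no D2O. If roughly 80% of the oligomer peaks have clear partners, commit.

Cut that test sample between P1 and P1′ if you can. In antitrypsin, an earlier cut shortens the inserted strand and shifts methyl peaks near the base of sheet A, and your protein may behave similarly. Pilot chymotrypsin, expect to lose much of the protein as covalent complex, and confirm the site in the purified cleaved form by mass. A higher-yielding protease that cuts elsewhere in the loop is fine for the deuterated samples, since overlaying the two cleaved forms shows which peaks move.

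I'd put two litres into deuterated 13C,15N protein with ILV precursors that give linear carbon chains, one into a methyl-only sample matching your oligomer labelling, and keep one in reserve. Cleave the loop, inhibit and remove the protease, and aim for 0.5 mM. Let the amides back-exchange before cleaving, because the cleaved core exchanges extremely slowly.

Allow about five days for TROSY backbone and methyl out-and-back experiments, two for a 3D methyl NOESY with around 200 ms mixing, and three for oligomer checks. Interpret the NOEs against the cleaved crystal structure, fixing your through-bond assignments as anchors in MAGMA, MAUS or MethylFLYA. Use the native assignments only as corroboration in regions that don't rearrange.

Have the student start now on 10 to 15 conservative mutants, such as Ile to Val or Leu to Ile, spread over the three sheets. These can be grown in H2O and read as cleaved monomers at lower field. Aim for samples in the first month, assignments over the next two, and validation alongside.

Accept a transfer only when the peak is resolved in both spectra and has two independent lines of support. Five or so probes per sheet should be enough. Take most care near the cleavage site and the likely linkage around strands 1C, 4B and 5B, and confirm key compound-responsive peaks in mutant oligomers.

If the overlay is poor, go straight to mutants in the oligomers, starting with isoleucines. Automated assignment alone is only attractive if the oligomers give a dense NOE network.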